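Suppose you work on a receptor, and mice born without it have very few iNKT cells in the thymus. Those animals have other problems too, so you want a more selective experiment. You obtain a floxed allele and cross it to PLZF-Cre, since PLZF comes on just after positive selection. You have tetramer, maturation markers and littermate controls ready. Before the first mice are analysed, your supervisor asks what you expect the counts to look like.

You may well see normal counts. Once the promoter fires, Cre still has to excise both alleles, some cells escape, and the receptor already made has to disappear. Cells can mature during that delay. This is why Il2rb can be essential in the germline setting yet leave numbers, stages and subsets normal with this driver.

So run a pilot before you answer. Measure excision at stages 0 through 3, using a reporter in the allele or by genotyping sorted cells. Then, most importantly, stain the receptor. At each stage, subtract background from the deleted cells' intensity and divide by the background-subtracted intensity of matched controls. Predict the germline defect only if most cells lose the protein before they need it.

Watch the deleted fraction too. If it shrinks with maturation, escapees are probably being favoured. If it grows, deletion is probably continuing and tolerated.

The evidence here comes from one driver and one allele. A readily excised gene or short-lived protein could give a strong phenotype, which is why you measure yours.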